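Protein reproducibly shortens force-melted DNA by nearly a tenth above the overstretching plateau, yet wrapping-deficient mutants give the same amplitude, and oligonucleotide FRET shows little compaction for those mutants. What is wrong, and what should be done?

You are probably measuring load sharing. Melted DNA usually retains its slack complementary strand. If protein couples the strands, each bears half the tension and stretches less, with no wrapping needed.

1. Calculate x(F) − x(F/2) from bare ssDNA's extensible freely jointed chain. At 80 pN, this is about 0.05 nm per nucleotide, or 8%, close to your signal. This assumes one strand initially bears the load.
2. Test it on pure ssDNA at the same force and in the same buffer, with the complementary strand washed away or digested. If shortening largely disappears despite saturation, it came from coupling or possibly reannealing. Any remainder may be contraction on ordinary binding.
3. On that substrate, compare saturating wild type and mutants at about 5, 10, 20 and 40 pN, each against bare ssDNA. Tension opposes wrapping, so look for extra wild-type shortening at low force.
4. Include low concentrations and washouts, since crowding can suppress wrapping.

If they remain identical, check the mutants by AFM or binding site size.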